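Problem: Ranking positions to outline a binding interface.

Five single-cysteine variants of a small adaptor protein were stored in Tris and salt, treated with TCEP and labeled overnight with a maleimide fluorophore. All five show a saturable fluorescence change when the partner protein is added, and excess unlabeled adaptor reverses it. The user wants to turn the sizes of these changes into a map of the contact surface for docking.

The usual first move is to rank the changes and assign each to its engineered residue. That assumes the dye is there. A stored variant can be a disulfide dimer that withstands TCEP, leaving dye to accumulate on lysines overnight. Saturation and competition can both look normal, so the map could be wrong without warning.

1. Run every variant's unlabeled stock on nonreducing SDS-PAGE before and after reduction, watching for a band at twice its mass. Begin with 10 mM DTT for 30 minutes at room temperature, and adjust until essentially all is monomer. TCEP does not always fail, but keep it only where this gel supports it.
2. Reduce fresh material accordingly and desalt completely, because DTT reacts with the dye.
3. Label immediately with five equivalents for two hours at room temperature near pH 7.4, then remove free dye.
4. Digest with trypsin and use tandem mass spectrometry, allowing dye on cysteine, lysine and the amino terminus.

Repeat the titrations, and dock using only variants labeled solely at their cysteine.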